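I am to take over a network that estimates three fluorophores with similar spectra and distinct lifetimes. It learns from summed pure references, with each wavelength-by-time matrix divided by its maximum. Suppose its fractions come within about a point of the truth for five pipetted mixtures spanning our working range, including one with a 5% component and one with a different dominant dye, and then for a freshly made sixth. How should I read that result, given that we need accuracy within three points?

My worry with this design would be a network that passes on synthetic sums and then misses a minor component in real samples. That can happen with similar spectra and whole-matrix scaling, and it calls for scaling each channel's decay separately and dropping dim channels.

But these scores would come from real mixtures, covering our range and the awkward compositions, with a fresh confirmation. That is the very test that exposes the failure. Switching would sacrifice spectral shape for no needed gain. I would accept the result and keep the present normalization.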